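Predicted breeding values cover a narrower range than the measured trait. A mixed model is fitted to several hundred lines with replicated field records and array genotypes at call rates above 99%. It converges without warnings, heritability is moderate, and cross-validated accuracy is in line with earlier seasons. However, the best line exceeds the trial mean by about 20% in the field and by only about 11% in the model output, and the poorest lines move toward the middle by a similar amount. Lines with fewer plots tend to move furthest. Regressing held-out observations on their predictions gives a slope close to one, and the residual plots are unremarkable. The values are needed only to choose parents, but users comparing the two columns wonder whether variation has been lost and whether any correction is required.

No correction is required. The narrower range is the shrinkage that a mixed model is designed to produce, and the predictions can be used as they stand to choose parents.

A field mean contains both genetic value and noise. The lines at the top of a trial tend to be good and also lucky, while those at the bottom tend to be poor and also unlucky. Because luck is not inherited, the model pulls each line toward what its relatives and the population suggest, and it pulls hardest where there are fewest plots.

The most useful check has already been passed. A slope close to one means that predicted differences are, on average, the size of those seen in held-out data. Excessive shrinkage would give a slope clearly above one. Stretching the predictions to match the field range would leave the ranking unchanged and overstate the expected gain.

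For selection, a few practices are worthwhile:

- Rank on the predicted breeding values, which already allow for unequal replication.
- Show plot number and reliability beside each value, so that promising but uncertain lines can be marked for further testing.
- Estimate each cross mean as the average of its parents' breeding values. Parents at 11% and 7% above the mean should give progeny averaging about 9% above it, assuming additive inheritance.
- Limit the number of parents from any one family, or use optimal contribution selection, because relatives share information and often cluster at the top.

No genetic variation has been lost from the population. Its size is estimated by the model's genetic variance component, and the variance of the predictions is expected to be smaller, roughly in proportion to their average reliability.

A note beside the two columns should settle most queries: "Field means show how each line performed in these trials. Breeding values estimate the heritable part of that performance and are expected to span a narrower range."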